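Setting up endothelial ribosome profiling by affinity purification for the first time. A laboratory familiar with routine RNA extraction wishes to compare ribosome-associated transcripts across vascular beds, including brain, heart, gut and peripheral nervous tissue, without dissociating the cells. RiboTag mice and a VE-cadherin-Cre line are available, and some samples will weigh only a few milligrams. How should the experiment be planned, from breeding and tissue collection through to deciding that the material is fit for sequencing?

Check your Cre line before breeding. Constitutive VE-cadherin-Cre (JAX 033055) also recombines in most dorsal root and nodose neurons, whose tagged ribosomes could swamp the endothelial signal in those ganglia. Other lines may differ, but for sensory ganglia I would use adult-induced Cdh5-CreERT2. Then pilot the whole workflow on heart and your smallest tissue.

1. Cross Cre males to homozygous RiboTag females. Plan four to six replicates, with Cre-negative littermates as background controls.
2. With either driver, stain every tissue for HA and CD31 or ERG, adding NeuN in ganglia. Constitutive VE-cadherin-Cre also labels blood lineages, and any neuronal or glial recombination would contaminate nerve and gut samples. If substantial, use Cdh5-CreERT2 throughout.
3. Perfuse with cold PBS containing 100 micrograms/mL cycloheximide, dissect quickly and snap freeze. Pool tiny tissues from three to five mice per replicate.
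4. Dounce at 2 to 5% weight per volume, minimum about 400 microliters, in standard RiboTag buffer with fresh cycloheximide, DTT, heparin and RNase inhibitor. Clear at 10,000 g for 10 minutes and save 5 to 10% as input.
5. Incubate at 4°C with 2 to 5 micrograms of anti-HA for four hours, then protein G beads overnight. Wash three times in buffer containing 300 mM KCl, change tubes, and extract on microcolumns with DNase.
6. Aim for RIN above 7, at least a nanogram, and yields well above Cre-negative controls. Require severalfold Cdh5 and Pecam1 enrichment over input, with depletion of Ptprc, Snap25, Plp1, Myh6 or Vil1 as appropriate.

Use one low-input library method throughout, and sequence the inputs too, since tissue carryover can masquerade as vascular specialization.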